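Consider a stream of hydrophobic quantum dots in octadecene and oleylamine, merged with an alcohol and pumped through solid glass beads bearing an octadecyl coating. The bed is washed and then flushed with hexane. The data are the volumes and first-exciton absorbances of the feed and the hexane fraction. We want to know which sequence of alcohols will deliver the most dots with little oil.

Dilution-corrected absorbance times volume counts dots, so the product-to-feed ratio reflects those retained until elution. Nonporous beads offer no pores, and precipitated dots do not adhere by themselves. Retention therefore requires an oil film wetting the coating.

That film survives only in a solvent immiscible with the crude, so load with methanol. Ethanol dissolves more oil, undermining capture but improving extraction. It follows that ethanol belongs last. Wash with two flush volumes of methanol, then half a volume of ethanol, before hexane. One flush volume clears 99.5% of a dye pulse.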